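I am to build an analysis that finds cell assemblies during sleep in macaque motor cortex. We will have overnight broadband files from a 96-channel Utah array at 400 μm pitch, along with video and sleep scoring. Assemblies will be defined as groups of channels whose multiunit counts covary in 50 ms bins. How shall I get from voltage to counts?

The definition rewards anything that makes several detectors report together. A threshold cannot tell where an excursion came from, so a disturbance spread over some of the detectors will write matching entries into all their records.

For me, that means a patch of electrodes with common background voltage could be labelled an assembly. It might even recur every night, which I would be tempted to call stability. Subtracting the median deals only with what the entire array sees.

So I can't rely on referencing, 400 μm separation or convincing spike shapes. Coincident background crossings can inflate count correlations despite all three. I'll whiten across channels before detecting anything, using ZCA so that each output still belongs to an electrode.

After a 300 Hz high-pass, dead-channel removal and median subtraction, I'll whiten provisionally and mark events exceeding 3σ. I'll estimate the covariance afresh from the unwhitened traces, skipping those events so that it describes background alone. The new matrix then goes onto all the data, and I'll start at −6σ, rejecting deflections beyond 20σ.

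Support for the method is limited, and it could distort real submillisecond synchrony, so I'll compare both versions against distance. Coincidences within ±0.5 ms should approach chance while most rates and waveforms survive. If rates drop, I'll match them before deciding which assemblies remain.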